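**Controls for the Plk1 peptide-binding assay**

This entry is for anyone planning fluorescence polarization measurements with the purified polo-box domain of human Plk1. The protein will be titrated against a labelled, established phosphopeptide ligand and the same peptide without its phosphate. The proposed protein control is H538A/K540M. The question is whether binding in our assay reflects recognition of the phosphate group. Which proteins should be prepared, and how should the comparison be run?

The question concerns the phosphate itself, and His538 and Lys540 are the residues that contact it. Substituting this "pincer" impairs Plk1 phosphopeptide binding in vitro, so the proposed control fits the job.

Pincer mutants can mislead when they are assumed to abolish all docking in cells. The budding yeast equivalent, Cdc5-H641A/K643M, retains some 50–70% of its ChIP signal at cohesin in G2/M, despite near-total dependence on polo-box docking. That experiment calls for a triple mutant such as W517F/V518A/L530A, backed by partner mutations. Here, the components are purified and no conclusion about cellular recruitment is being drawn.

1. **Purify wild type and H538A/K540M in parallel.** Check purity, concentration and gel-filtration profiles, because aggregated or overestimated protein can mimic weak binding.
2. **Hold the labelled peptide at a fixed concentration well below the expected Kd.** Free protein will then be close to total protein, which simplifies fitting.
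3. **Titrate each protein against both peptides in the same buffer.** The unphosphorylated peptide tests the phosphate's contribution without altering the protein.
4. **Include buffer-only and peptide-only wells.** These supply the fluorescence background and the unbound baseline.
5. **Read once the signal is stable, and repeat with independent dilutions.** The fit assumes equilibrium, and fresh dilutions reveal pipetting error.
6. **Convert polarization to anisotropy and fit the curves.** Provided that binding does not change fluorescence intensity, use r = r_free + (r_bound − r_free) × [P]/(Kd + [P]), where [P] is protein concentration. If binding is too weak to approach saturation, report a lower limit for Kd.
7. **Compare the four combinations.** Phosphate recognition is supported when wild type binds the phosphopeptide well and either removing the phosphate or mutating the pincer markedly weakens binding.

Prepare wild type and H538A/K540M, and run the assay as proposed.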